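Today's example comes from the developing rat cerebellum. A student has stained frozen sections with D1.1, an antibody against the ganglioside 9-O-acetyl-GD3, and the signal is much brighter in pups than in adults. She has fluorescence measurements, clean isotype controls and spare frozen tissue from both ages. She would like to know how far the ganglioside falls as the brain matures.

Measure the ganglioside in a lipid extract, and run a Western blot with the same antibody. For the lipid, use thin-layer immuno-overlay or mass spectrometry, and avoid alkali, which removes O-acetyl groups.

Why blot for a lipid antigen? The antibody recognizes sugars, proteins can carry similar ones, and their 9-O-acetyl sialic acid can survive SDS-PAGE and transfer. In pre-B acute lymphoblastic leukemia lysates, D1.1 detects numerous proteins, including one near 100 kDa attributed to sialylated nucleolin and another near 75 kDa. Her fluorescence may therefore include protein, in an unknown proportion.

Those sizes come mainly from one human line, so she must find out what rat brain does. She should lyse tissue in 1% Triton X-100 at pH 7.4 and probe neighboring strips with D1.1, anti-nucleolin and an esterase-inactive hemagglutinin-esterase Fc probe for 9-O-acetyl sialic acid. She can then identify bands by mass spectrometry, or immunoprecipitate a candidate and blot it with D1.1. The blot shows what else might be glowing in her sections, while the lipid analysis answers her question about age.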